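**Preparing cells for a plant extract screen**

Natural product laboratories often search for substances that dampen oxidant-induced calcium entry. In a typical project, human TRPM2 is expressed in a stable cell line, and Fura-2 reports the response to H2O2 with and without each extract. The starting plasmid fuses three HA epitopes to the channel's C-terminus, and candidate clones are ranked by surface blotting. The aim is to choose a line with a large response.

Trim the tag before selecting clones. With three HA copies, human TRPM2 reaches the membrane but barely answers H2O2 and carries much less ADP-ribose current, so even the brightest band may leave almost nothing to inhibit. Mutate the codon immediately following the first copy to a stop, and sequence the plasmid. Most function returns. Because complete recovery has not been established, check calcium responses and currents against untagged and mock controls before screening. If the shorter tag blots faintly, load more protein and keep the single copy.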